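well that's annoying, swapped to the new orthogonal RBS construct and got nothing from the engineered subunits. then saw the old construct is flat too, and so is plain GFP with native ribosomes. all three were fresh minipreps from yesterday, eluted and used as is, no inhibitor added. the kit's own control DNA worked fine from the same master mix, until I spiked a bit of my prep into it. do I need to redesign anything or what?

No, don't redesign anything. Your prep killed a working control, so something in the minipreps is poisoning the reaction, and the new RBS hasn't had a fair test. My bet is RNase A carried over from the resuspension buffer. Ethanol or guanidine salts from the column come next.

Clean up all three with phenol:chloroform, a chloroform extraction and ethanol precipitation. Wash with 70% ethanol, dry briefly and dissolve in nuclease-free water, which deals with all of those suspects. If you'd rather avoid phenol, a PCR cleanup column often does the job, ideally after proteinase K. Add murine RNase inhibitor at about 0.8 U/µL to the reactions, before the DNA.

For a quick diagnosis, run the kit control alone, with your prep, and with your prep plus inhibitor. Rescue points to RNase. No rescue suggests salt or ethanol, or more RNase than the inhibitor can handle, and a low A260/230 would favour guanidine.

Get plain GFP working first, at around 250 ng per 25 µL, then compare the old and new orthogonal constructs. If the cleaned DNA still inhibits, use a purified PCR product spanning promoter to terminator, provided your kit accepts linear templates. For future minipreps, include the optional binding-buffer wash and a full dry spin.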